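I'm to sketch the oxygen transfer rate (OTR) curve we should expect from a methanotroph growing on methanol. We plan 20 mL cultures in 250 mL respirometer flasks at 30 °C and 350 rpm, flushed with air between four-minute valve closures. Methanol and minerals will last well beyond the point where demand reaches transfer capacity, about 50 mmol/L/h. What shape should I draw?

During each reading, the cells live off a closed store of gas. If consumption takes much of such a store, the gradient driving supply weakens just as demand grows. That is probably part of why cultures on methane mixtures with only a few percent oxygen take hours to round into their plateau.

But that requires a small store, and these flasks get air. Their 230 mL headspace holds about 1.9 mmol of oxygen. Even at capacity, a closure removes only 50 × 0.020 × 4/60, or 0.067 mmol, and with air a sharp corner is the normal expectation.

So I'll draw the usual curve, an exponential rise that turns abruptly into a plateau near 50 mmol/L/h, and label the corner as the onset of oxygen limitation.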